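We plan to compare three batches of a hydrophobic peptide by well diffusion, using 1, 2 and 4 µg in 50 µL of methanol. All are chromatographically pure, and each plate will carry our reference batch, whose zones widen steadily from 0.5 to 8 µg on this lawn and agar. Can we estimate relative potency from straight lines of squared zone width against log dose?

Fitting a rising line to a poorly soluble compound calls for a moment's thought, because more material sometimes yields less effect. Gel films carrying drug nanoparticles can release less at higher loading, probably through precipitation inside the gel. Hydrophobic peptides can also lose their zones at high doses, for unknown reasons, which would make such a line meaningless.

That problem requires doses beyond the peak. Yours sit inside a range where this same peptide's zones keep growing under your conditions, so the standard analysis applies.

Go ahead with your three doses on replicate plates. Fit the lines with a term for plate, confirm parallelism as usual, and take the antilog of each batch's horizontal shift from the reference. Report that potency ratio with its confidence interval.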